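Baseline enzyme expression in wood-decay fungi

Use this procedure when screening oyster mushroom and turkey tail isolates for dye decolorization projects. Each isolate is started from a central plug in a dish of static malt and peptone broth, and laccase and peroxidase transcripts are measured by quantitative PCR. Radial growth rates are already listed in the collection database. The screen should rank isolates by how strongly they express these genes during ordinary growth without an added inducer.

The customary harvest is a large mat with a still-advancing edge, but an edge can advance after the broth's free amino acids have gone. Isolates may react differently to that shortage, scrambling the ranking.

1. Standardize the medium lot and depth, and retain a sterile blank, so all dishes share a starting value.
2. Sample trial cultures of each isolate across 10–80% coverage, because consumption rates differ. Include 20%, where half may already be used, though this is unconfirmed for these fungi.
3. Remove hyphae and protein, which would inflate the reading, then run ninhydrin with glycine standards. The signal includes ammonium, so use an analyzer to separate them if necessary.
4. Calculate spent concentration divided by blank concentration, and select a size giving about 0.5 or higher. Follow another nutrient if it is exhausted earlier.
5. Repeat the assay for each screening dish, since plugs vary in vigor. Apply limits set beforehand, such as the plausible but untested 0.4–0.7.
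6. Rank only isolates with similar residual levels, and record those levels so others can judge the comparison.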